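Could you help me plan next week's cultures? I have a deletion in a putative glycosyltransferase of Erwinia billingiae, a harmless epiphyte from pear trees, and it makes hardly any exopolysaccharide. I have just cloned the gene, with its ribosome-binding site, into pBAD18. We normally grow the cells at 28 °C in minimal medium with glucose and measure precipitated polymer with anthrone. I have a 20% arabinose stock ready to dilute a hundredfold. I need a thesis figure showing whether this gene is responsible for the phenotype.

Measure rescue with no arabinose at all, and treat that result as a main test of your gene. Background expression from pBAD18 can provide all the glycosyltransferase a cell needs. Your planned 0.2% could supply so much that production falls back to the deletion's level, and you would discard a correct assignment.

1. Build four strains by transforming the deletion and its parent with either your construct or empty pBAD18. Do not skip the parent with the construct, since it tells you whether overexpression causes the defect by itself.
2. Replace glucose with a carbon source such as glycerol, because glucose shuts down the leakage you may need. Confirm that the parent still makes polymer on it.
3. Raise starters without inducer, then divide each among zero, 0.0002%, 0.002%, 0.02% and 0.2% arabinose, with independent replicates. The middle doses are starting suggestions, and low ones may induce cells unevenly.
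4. Follow OD600 and collect each flask at the same growth phase. Induced cells may lag by hours, which dividing by density will not fix. Then express the anthrone readings per OD600.
5. Plot 100 × (C − M)/(W − M) against dose. C is your deletion with the construct, and M and W are the deletion and parent with empty vector at that dose.
6. Look at zero first. Reproducible recovery there is complementation, whatever happens at 0.2%. Choose the lowest dose with nearly parental production and normal growth.
7. Compare the two parental strains. Wherever the construct reduces polymer or slows growth, failed rescue cannot count against your gene. If the parent is fine and rescue is partial, go higher. If nothing works, try a single copy under the native promoter.
8. Check another affected trait if you have one, such as lipopolysaccharide banding, allowing that it may need a different dose.

The evidence for suppression comes from just one gene, and the mechanism is unknown. Yours may need induction, so show both conditions in the figure.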